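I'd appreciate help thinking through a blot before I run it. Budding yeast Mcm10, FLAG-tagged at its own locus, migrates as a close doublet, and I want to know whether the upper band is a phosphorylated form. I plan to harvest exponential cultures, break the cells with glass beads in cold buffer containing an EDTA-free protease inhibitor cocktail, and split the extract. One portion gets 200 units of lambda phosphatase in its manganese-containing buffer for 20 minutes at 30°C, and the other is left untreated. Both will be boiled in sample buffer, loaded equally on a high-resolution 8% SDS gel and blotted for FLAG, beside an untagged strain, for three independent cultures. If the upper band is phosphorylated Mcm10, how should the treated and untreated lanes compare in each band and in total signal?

Phosphate groups often slow a protein on an SDS gel, and removing them returns it to the unmodified position. The FLAG epitope is unaffected, so dephosphorylation moves signal between bands without destroying any.

Could warming a crude extract remove the upper band by proteolysis instead? To mislead you, a protease would have to trim that form neatly to the position of the lower band, spare the tag and then stop. That is unlikely in 20 minutes with protease inhibitors present. Ordinary degradation would weaken both bands or produce smaller fragments, and comparing the summed signal would reveal it. Keep exposures unsaturated so that this sum is meaningful, and use the untagged lane to confirm that both bands are Mcm10.

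If the upper band is phosphorylated Mcm10, the untreated lane should show the doublet in all three cultures. In the treated lane, the upper band should fade or disappear, the lower band should gain roughly what the upper one lost, and the total FLAG signal should stay about the same.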